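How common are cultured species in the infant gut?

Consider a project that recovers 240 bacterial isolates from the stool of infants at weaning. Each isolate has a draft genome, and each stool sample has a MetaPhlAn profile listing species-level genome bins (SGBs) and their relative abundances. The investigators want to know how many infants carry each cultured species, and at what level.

Profiles arise from reads matching marker genes, whereas isolates are usually labelled by whole-genome similarity. These routes can disagree across an entire bin, even with matching databases, producing false absences or misattributed abundances. Before joining, simulate reads separately from genomes in every bin, including strong matches. With 240 isolates, test them all. Profile the reads exactly as the stool was profiled. Adopt MetaPhlAn's label where a bin consistently disagrees, and resolve mixed bins isolate by isolate. Genomes that missed the similarity cutoff also take their profiler label, if they receive one.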